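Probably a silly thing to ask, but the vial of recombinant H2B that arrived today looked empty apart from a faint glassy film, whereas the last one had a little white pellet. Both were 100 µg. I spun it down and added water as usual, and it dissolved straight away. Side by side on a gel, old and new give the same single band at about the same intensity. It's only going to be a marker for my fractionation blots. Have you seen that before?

That's a common and harmless difference with freeze-dried proteins, and your H2B sounds fine. A hundred micrograms is very little material, and it can dry as either a clear film or a fluffy white pellet. Much of a visible pellet is often salt or other additives, so the appearance changes with the formulation, the fill volume and how that batch dried.

You've also already done the check that matters. It dissolved immediately and gave the same single band at about the same intensity, so you have roughly the expected amount of intact protein. For a blot marker, there is nothing more to test.

Split it into small aliquots and keep them at -20 or -80 °C, ideally in low-binding tubes, because histones stick to plastic when dilute. It's handy to freeze some already in sample buffer, ready to load. Use the same amount as you did from the old vial, or start around 20 to 50 ng per lane if you're setting up the blot afresh.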